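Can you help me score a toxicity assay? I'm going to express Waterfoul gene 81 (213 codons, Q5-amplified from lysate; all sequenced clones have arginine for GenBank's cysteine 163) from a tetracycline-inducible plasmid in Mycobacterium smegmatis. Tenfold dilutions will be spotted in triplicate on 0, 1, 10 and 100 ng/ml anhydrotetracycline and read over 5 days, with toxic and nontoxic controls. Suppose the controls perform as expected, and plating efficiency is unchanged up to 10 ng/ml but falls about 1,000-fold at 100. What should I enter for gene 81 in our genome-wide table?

The one thing I'd weigh before scoring is the arginine at position 163. Finding it in every clone makes a PCR error unlikely, particularly with Q5. Your lysate probably carries that allele, or the GenBank sequence has an error. Cysteine to arginine is a substantial chemical change, so could it have created the toxicity?

To do that, it would have to turn a harmless protein into one that stops 99.9% of cells from forming colonies. A disruptive substitution is much more likely to weaken an activity than to create one, and loss of activity would mainly be a worry if you had seen no effect. Toxicity from misfolding is possible, but it is a less likely explanation for so large a drop. You are also testing the version that your phage stock apparently carries. You would only need a cysteine construct to make a claim specifically about the reference allele.

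Seeing the effect only at 100 ng/ml is reasonable, since the lower doses may not produce enough protein. Your nontoxic control growing at that dose rules out the inducer as the cause, and normal uninduced plating shows that the transformants are viable.

Enter gene 81 as toxic, with an approximately 1,000-fold (3-log) reduction in plating efficiency at 100 ng/ml anhydrotetracycline and no reduction at 0 to 10 ng/ml. If your table uses grades, apply the same cutoffs as for the other genes and keep the number alongside. Add a footnote saying that all sequenced clones encode C163R relative to GenBank.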